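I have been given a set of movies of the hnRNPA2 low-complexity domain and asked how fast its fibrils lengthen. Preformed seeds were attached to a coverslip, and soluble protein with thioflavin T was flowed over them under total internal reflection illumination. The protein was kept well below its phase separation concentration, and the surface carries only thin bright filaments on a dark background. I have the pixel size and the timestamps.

What matters most is tracking the same filament end through successive frames. I would distrust dye images if there were condensates, since those can glow from the outset and look the same while amyloid develops. That would call for a bulk fluorescence half-time and electron microscopy. Here the protein is too dilute to condense, and nothing masks the tips. I will make ordinary kymographs, fit tip position against time, and report the slopes in nanometres per minute, with their spread across filaments and independent chambers.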